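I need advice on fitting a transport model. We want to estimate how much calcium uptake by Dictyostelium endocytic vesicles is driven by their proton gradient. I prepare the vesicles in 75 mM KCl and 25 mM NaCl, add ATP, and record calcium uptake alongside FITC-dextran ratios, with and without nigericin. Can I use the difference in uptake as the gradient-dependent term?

Your isolation medium contains 100 mM monovalent salt. Past roughly 25 mM, these vesicles may aggregate and shed their gradient, which ATP won't reliably rebuild, so your difference could be too small. Before fitting, repeat the preparation in low-salt 20 mM HEPES/Tris, pH 7.3, with 210 mM sucrose from cell breakage through assay. Keep the isolation cold and short, and confirm acidity from calibrated FITC ratios before adding calcium. Evidence across labs is mixed, so also test whether increasing salt at unchanged osmolarity raises pH or produces clumps.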